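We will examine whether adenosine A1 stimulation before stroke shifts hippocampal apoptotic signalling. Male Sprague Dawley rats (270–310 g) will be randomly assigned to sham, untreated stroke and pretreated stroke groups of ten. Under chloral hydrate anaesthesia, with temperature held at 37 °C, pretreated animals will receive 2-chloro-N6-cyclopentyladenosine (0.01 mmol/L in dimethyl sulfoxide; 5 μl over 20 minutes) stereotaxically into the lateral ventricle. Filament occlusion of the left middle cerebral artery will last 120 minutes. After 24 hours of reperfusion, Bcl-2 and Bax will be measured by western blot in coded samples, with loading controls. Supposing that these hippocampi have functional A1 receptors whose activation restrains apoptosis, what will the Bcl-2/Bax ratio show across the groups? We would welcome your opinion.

The first thing to consider is whether enough agonist reaches the tissue. Your injection delivers 50 pmol. Spread through a few hundred microlitres of cerebrospinal fluid, that gives roughly 100–200 nM, against an A1 affinity of around 1 nM. Clearance and tissue penetration would have to cut exposure about a hundredfold to leave most receptors unoccupied. Since the hippocampus borders the ventricle, useful activation is likely if occlusion follows reasonably soon.

The hippocampus also lies largely outside the middle cerebral artery territory, so it might suffer too little injury to show rescue. However, a filament left for two hours can compromise the anterior choroidal supply and commonly causes ipsilateral hippocampal stress. I would expect a smaller, more variable change than in the striatum, but still a measurable one. Analyse the left hippocampus separately so that the right does not dilute it.

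Finally, only the pretreated rats appear to receive a ventricular injection and dimethyl sulfoxide, which can be either protective or irritating. Five microlitres would dilute to roughly 1–2% of cerebrospinal fluid, higher near the needle, before clearing. That could alter the size of the difference, although a single brief exposure is unlikely to cancel or reverse an A1 effect a day later. Giving the sham and untreated stroke animals the same vehicle injection would let you attribute the difference to the agonist.

On your supposition, I expect the Bcl-2/Bax ratio to be highest in sham animals, lowest after untreated stroke, and significantly restored by pretreatment, most likely to a level still below sham. Stroke should raise Bax and reduce Bcl-2 relative to it, and A1 stimulation should blunt that shift by limiting glutamate release and calcium loading. The ordering is more predictable than the magnitude, and it would indicate a less pro-apoptotic balance at 24 hours.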